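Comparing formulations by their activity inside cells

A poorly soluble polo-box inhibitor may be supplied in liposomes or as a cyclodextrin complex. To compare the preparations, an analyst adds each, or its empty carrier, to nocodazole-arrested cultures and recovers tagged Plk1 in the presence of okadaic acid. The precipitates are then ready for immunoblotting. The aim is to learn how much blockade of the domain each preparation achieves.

The choice of partner matters most. Use PBIP1/CENP-U, which Plk1 phosphorylates to create its own docking site. Normalise the phosphorylated band to bait, then compute 1 − (formulation/empty carrier). Shorten exposure if this band diminishes in the input.

BubR1 and Bub1 can flatter a formulation: a third to over half may disappear without competition, despite arrest and phosphatase inhibition, probably as Cdk1 activity follows Plk1 downward. Detect such indirect losses by repeating each treatment with drug-resistant Plk1 that retains phosphopeptide binding. Not every laboratory sees this pattern, so confirm locally that PBIP1 stays bound to that bait.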